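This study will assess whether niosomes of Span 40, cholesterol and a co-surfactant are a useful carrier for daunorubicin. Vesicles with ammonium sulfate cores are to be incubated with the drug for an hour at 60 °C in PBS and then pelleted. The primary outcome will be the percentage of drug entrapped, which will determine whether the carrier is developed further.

The carrier will not be judged on heated loading alone. With doxorubicin, Span 60/cholesterol/Solutol HS-15 niosomes entrap about a fifth in hot PBS but over half at room temperature in pH 9 Tris, and the heat penalty likely reflects a leaking gradient. Our surfactant and drug both differ, so this is a reason to check the conditions.

Each batch will be split for one-hour incubations at room temperature and 60 °C, in both pH 7.4 PBS and 0.1 M Tris at pH 9.0. Entrapment (%) will be calculated as 100 × (1 − supernatant concentration/total concentration), using matched standards. The main contrast will be temperature within each buffer.

Every condition will include vesicles lacking a gradient and drug without vesicles, because pelleting also counts bound and precipitated drug. Supernatant and total drug will be assayed before and after incubation. A control that matches the gradient vesicles, or a fall in total drug, will be treated as possible binding, precipitation or degradation.

The development decision will rest on the condition giving the most entrapment beyond its controls while preserving total drug.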